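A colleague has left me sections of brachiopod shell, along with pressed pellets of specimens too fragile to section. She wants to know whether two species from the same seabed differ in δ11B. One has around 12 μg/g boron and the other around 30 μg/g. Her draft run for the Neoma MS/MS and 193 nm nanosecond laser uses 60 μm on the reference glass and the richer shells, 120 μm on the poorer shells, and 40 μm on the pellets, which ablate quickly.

Tailoring the spot to each material against a fixed standard is common practice, and here it could manufacture a species difference. The poorer shells would get four times the glass's beam area, and on this system an oversized sample beam makes δ11B too heavy. That is the reverse of the drop familiar from older spectrometers and plasma-loading theory. Narrowing the pellet beam would just cost precision. Equal widths remain the best choice even when a pellet ablates about twice as fast as glass.

So I am rewriting the run around a single width.

1. The 12 μg/g species decides it. That is just above the roughly 10 μg/g needed for about 40 mV of 11B on 10^11 Ω amplifiers, which usually delivers sub-permil precision. I will try 80 μm, 4.5 J/cm² and 12 Hz.

2. Both species, the pellets and the glass all get those settings in one ablation mode, with no more than 10 μm between diameters. Any widening applies to the glass too and calls for a fresh accuracy check.

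3. To see our own bias, I will leave the glass at 80 μm and run a uniform carbonate three times each at 50, 80 and 120 μm, on a day when shifts under 1‰ are resolvable. Then I will graph bias(d) = δ11B(d) − δ11B(80 μm) against (d/80)², expecting a plateau up to one and an increase beyond. If shallow transects show it too, pit deepening is an unlikely cause.

4. Accuracy gets its own test, using solid and pressed secondary standards that span the shells' B/Ca. Measured minus accepted values must be within combined uncertainty and independent of signal and B/Ca.

5. The skimmer cone gets cleaned between sessions, as buildup also shifts the ratios.

The upward trend has little evidence behind it so far, and its steepness changes with material and mode. I will not correct shells from my graph, and I will recheck direction and magnitude if the tuning or hardware changes.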